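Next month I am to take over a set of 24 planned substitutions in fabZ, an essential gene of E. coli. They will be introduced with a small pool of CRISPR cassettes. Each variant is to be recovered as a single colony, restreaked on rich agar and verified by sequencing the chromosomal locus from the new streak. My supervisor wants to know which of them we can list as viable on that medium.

I should call each variant viable as soon as its restreaked colony is verified. I did pause at the combination of CRISPR, a pool and an essential gene. When a mixed culture is sequenced just after recovery, it includes edits that disappear on further growth, and I would normally passage it for about 15 generations before scoring tolerance.

My evidence will be colonies, though. A cell has to divide many times to make one, and its descendants must do so again on the second plate. Sequencing from that plate ties the sustained growth to the edit. Extra passaging would only ask for something these strains had already shown, and competition in a pool might remove slow growers that belong on my list.

So I will pick, restreak, check for a clean read of the intended change, and freeze a stock. I will note small colonies without excluding them, and mark any design I never obtain as not recovered. Every verified isolate goes straight onto the list as viable on rich agar.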